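An ion at m/z 323.139 in beer from fungus-infected malt looks like coumaroylserotonin, a familiar plant compound. Yet it can be an isomer with one oxygen placed elsewhere. The intact masses are identical, and the difference emerges when the molecules are broken and their pieces compared.

Histone H1 poses a related problem. The protease SPRTN can clip about 2 kDa from its tail, leaving a product that merges with the intact band, so cutting goes unnoticed unless the tip is labelled. In both cases, one size covers two molecules, and the familiar one gets the name.

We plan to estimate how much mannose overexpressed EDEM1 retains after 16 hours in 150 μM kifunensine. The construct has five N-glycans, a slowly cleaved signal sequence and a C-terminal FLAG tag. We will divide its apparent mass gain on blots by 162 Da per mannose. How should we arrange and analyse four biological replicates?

The calculation assumes that a size difference has a single source. Where a second source contributes, replication only makes the wrong assignment more precise.

| Case | Measurement | Assumed identity | Alternative |
|---|---|---|---|
| Beer | Ion mass | Familiar compound | Isomer |
| H1 | Band position | Intact protein | Clipped protein |
| EDEM1 | Upward shift | Mannose, 0.8–3.2 kDa | Signal sequence, 2–4 kDa |

Under this treatment, EDEM1 remains slower than its control after N-glycan removal, so your division would count too many mannoses. Delayed signal cleavage is a plausible but unproven explanation, and some mannose may be retained as well.

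Give each replicate four lanes on one gel: denatured control and treated lysates, each with and without PNGase F. Keep the digested lanes adjacent and verify that digestion is complete. Within each replicate, subtract the gap after digestion from the gap before it. Average those four differences as the approximate glycan contribution, and report the remaining gap separately as unassigned.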